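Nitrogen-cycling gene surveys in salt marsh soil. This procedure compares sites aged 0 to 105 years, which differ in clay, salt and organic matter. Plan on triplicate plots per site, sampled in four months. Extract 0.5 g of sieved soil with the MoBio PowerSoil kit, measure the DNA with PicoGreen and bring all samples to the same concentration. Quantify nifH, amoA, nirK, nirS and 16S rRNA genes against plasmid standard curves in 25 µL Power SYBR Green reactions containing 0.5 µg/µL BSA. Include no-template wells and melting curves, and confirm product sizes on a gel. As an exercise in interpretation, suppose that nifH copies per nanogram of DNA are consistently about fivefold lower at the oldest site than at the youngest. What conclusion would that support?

A fivefold difference corresponds to about 2.3 cycles at ideal efficiency, so any artefact must delay the oldest samples by that much, consistently across plots and months. Humic substances are a reasonable candidate because older marsh soil is richer in organic matter, and neither blanks nor melting curves reveal inhibition. However, PowerSoil removes most humics, BSA counters the remainder, and DNA-rich extracts are diluted most when concentrations are equalised. Residual inhibition is therefore unlikely to explain the whole difference. The other assays provide a useful check, since strong general inhibition should also depress 16S counts per nanogram.

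The denominator matters more to the wording. Equalising DNA removes differences in total biomass, and an old, organic-rich soil could easily yield five times as much DNA per gram as young sand. In that case, the two would hold equal numbers of nifH copies per gram. Extra plant or fungal DNA could also dilute the signal, but explaining it entirely would require the bacterial share to fall fivefold, which would again show in the 16S counts.

Degenerate nifH primers also amplify some lineages better than others. Community turnover could alter the exact ratio, but producing all of it would require most nitrogen fixers at the oldest site to be selectively missed. That is less likely than a real decline as soil nitrogen accumulates.

The result would support the conclusion that detectable nifH is about fivefold less abundant relative to total extracted DNA at the oldest site. With broadly stable 16S counts, this indicates that potential nitrogen fixers form a smaller share of that community. It would not establish fewer fixers per gram, which requires conversion using DNA yield and dry mass, or slower nitrogen fixation, which requires an activity assay. Age also cannot be separated here from the accompanying changes in clay, salt and organic matter.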